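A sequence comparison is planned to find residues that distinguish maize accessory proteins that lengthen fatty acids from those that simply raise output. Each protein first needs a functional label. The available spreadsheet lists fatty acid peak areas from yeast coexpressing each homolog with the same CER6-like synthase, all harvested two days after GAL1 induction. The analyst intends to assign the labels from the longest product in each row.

Each row records L(pair, regime, host), the longest detectable product. A pair's reach in yeast is the maximum of L over conditions, so any single L ≤ reach. For maize pairs, GAL1 induction can leave a two-carbon gap, turning true extenders into "output only" labels and misdirecting the residue search.

Therefore, remeasure before labeling, combining GPD promoters, glucose and 72 hours in a wild-type diploid. Assign "extends" when L exceeds that of the empty vector and both single genes, confirming in another diploid. Leave the rest provisional, since their values remain lower bounds.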